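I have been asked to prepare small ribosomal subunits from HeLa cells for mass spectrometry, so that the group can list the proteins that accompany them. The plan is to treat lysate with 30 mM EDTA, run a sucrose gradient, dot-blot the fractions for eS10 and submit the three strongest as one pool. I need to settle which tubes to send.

After this treatment, eS10 runs near the top of the gradient and is undetectable in the 40S peak. Pooling its strongest fractions would buy us a list of light cytoplasmic material labelled as small subunits. I will therefore keep every tube, extract RNA from a portion of each, and find the intact 18S rRNA peak, using 28S to see where large subunits overlap. Any protein marker must match that profile before I trust it. The pool I submit will come from the 18S peak, even with a blank eS10 blot there.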